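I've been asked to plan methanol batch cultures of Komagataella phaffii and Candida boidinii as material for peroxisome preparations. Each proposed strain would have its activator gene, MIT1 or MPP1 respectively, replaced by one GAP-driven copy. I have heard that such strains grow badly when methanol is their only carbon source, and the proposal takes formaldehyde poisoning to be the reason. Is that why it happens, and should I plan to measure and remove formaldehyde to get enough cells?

I'll start with what I can count on. With one GAP-driven copy, K. phaffii grows slowly on methanol and C. boidinii doesn't grow. Both have reduced alcohol oxidase and dihydroxyacetone synthase transcripts. The cause is a shortage of activator, however healthy the cells look on glucose or ethanol.

I am on softer ground about how that shortage becomes poor growth. Formaldehyde does persist in the slow cultures, so poisoning is a reasonable guess. But it isn't detected in the C. boidinii culture that fails outright, which sits awkwardly with poisoning as the whole story. The cells could instead just lack the enzyme capacity to build biomass from methanol. Finding formaldehyde in my flasks wouldn't separate these ideas, and removing it would leave the activator as scarce as before.

So I should fix the supply of activator.

First, for K. phaffii, I'll build two GAP-driven copies, which restores normal growth. That won't recover the usual expression peak near 0.1% methanol, but I need cell mass at one fixed concentration.

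Second, for C. boidinii, even three GAP-driven copies give only slow growth, with less MPP1 transcript than the induced native gene makes. I'll leave its own promoter in place. I won't double the native gene either, since that reduces target transcripts and costs a little growth.

Third, I'll verify copy number in two or three engineered clones.

Fourth, I'll grow them for several days next to the native-promoter parent, with our preparative methanol concentration as the only carbon, and compare the full curves.

Fifth, if they fall behind, I'll add a copy and compare again. If they are still behind, I'll use the parent.

I'm striking formaldehyde removal from the proposal and requesting two-copy K. phaffii and unmodified C. boidinii.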